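In Xenopus frog embryos injected with mRNA, ending a dominant-negative Wnt 12 residues earlier strengthens the human WNT11 version but weakens the frog Wnt11b version. These inhibitors are shortened signaling proteins, traditionally cut just after a conserved cysteine. Copying a working endpoint by alignment can therefore give a weak inhibitor and a misleading negative result.

In these embryos, keep the established 282-residue frog inhibitor, but end human WNT11 at residue 271 rather than the aligned 283. The shorter human form lacks the cysteine yet roughly matches the frog inhibitor as mRNA. When both are delivered as plasmids, the human form is weaker at reducing expression of the left-right patterning gene nodal1.

The longer human form accumulates less protein, which likely explains its weakness, though it could also be less active per molecule. Why the frog protein behaves oppositely is unknown. The terminal sequence matters too: at 283 residues, human WNT11 is weakly active with its native ending but nearly inactive with one frameshifted ending. Keep native endings as a precaution.

The traditional cut also works for Wnt8, but the best endpoint for other Wnts or species isn't established, so check when adapting a construct. Also recheck human 271 in mammalian cells, at low doses or with a C-terminal tag.

1. Build the aligned truncation and one 12 residues shorter.

2. Test equal doses in your system beside the full-length protein, a delivery control and any established inhibitor. In Xenopus, inject about 7–8 nl of 70 ng/µl mRNA into each side at the 4–8 cell stage, targeting dorsal mesoderm.

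3. Use a readout that separates inhibition from excess signaling. For Wnt11 in Xenopus, score the normally left-sided gene pitx2c at stages 30–32 as left, right, bilateral or absent. Full-length Wnt11 mainly gives bilateral expression, whereas the inhibitor's commonest pitx2c defect is absent expression. Both full-length and shortened human WNT11 cause malformations and reduce β-catenin reporter activity, so those readouts cannot distinguish them.

4. Choose by function, since protein abundance isn't established as a way to select constructs. If the aligned version inhibits clearly and at least as well, keep it. If the shorter one wins, use it, and test specificity by attempting rescue with full-length protein. Titrate that protein, because excess causes defects itself. If both truncations are weak, check abundance by western blot and try a higher dose, other endpoints or a knockdown before concluding that the Wnt is unnecessary.

Skip this comparison when modeling a patient variant: build that exact variant and test its function, since length alone cannot tell you whether it inhibits. If an inhibitor is already validated in your system, keep using it.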